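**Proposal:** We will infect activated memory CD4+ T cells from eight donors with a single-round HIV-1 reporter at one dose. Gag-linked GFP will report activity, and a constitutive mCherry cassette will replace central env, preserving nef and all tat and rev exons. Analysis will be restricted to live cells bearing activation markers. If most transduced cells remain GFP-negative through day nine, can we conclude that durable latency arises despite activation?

**Review:** Many readers will ask whether the cells have simply returned to rest, but the activation gate addresses that.

My concern is the assumption that a replacement removes only its intended target. Functions often depend on common parts, so the resulting defect can have an uncounted source. Mutants of ATG2A described as unable to transfer lipids, for instance, can also fail to hold membranes together, despite normal expression and location.

Intact exons offer similarly incomplete reassurance. Central env lies within the tat/rev intron, and a constitutive cassette there can sharply reduce both products. Scarce Tat limits transcription, and scarce Rev limits export of the RNA encoding GFP. Lasting silence could therefore be artificial, and the proposed conclusion would not follow.

Please use a reporter with the cassette downstream of the second coding exons, although this forfeits Nef. Because groups have obtained differing results, test both constructs against their parent by transfection and RT-qPCR for spliced tat/rev, normalised to gag. Supply Tat and Rev separately as well. If they are limiting, Tat should raise the active fraction, and Rev should mainly improve output after stimulation. Finally, the latent fraction falls with inoculum, so replace the single dose with a series and compare constructs over overlapping ranges of total infection.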